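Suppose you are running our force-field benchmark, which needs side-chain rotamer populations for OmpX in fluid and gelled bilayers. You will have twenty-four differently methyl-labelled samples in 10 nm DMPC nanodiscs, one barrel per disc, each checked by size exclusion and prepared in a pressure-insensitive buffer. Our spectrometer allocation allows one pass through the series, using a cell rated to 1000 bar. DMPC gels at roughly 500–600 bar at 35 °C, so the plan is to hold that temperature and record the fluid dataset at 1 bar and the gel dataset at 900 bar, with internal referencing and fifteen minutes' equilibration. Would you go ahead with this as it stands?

Your buffer and internal referencing deal with pressure-dependent pH and reference shifts, size exclusion covers gross sample variation, and fifteen minutes should let compression heat dissipate. Pressure can shift rotamers directly, but a volume difference of a few millilitres per mole costs only about 0.3 kJ/mol at 900 bar, which is small beside thermal energy.

The plan still depends on the lipids around OmpX being gelled at 900 bar. The quoted 500–600 bar matches bulk DMPC, which melts near 24 °C and gains roughly 20 °C per kilobar. On that basis, 900 bar puts you only about seven or eight degrees below the transition. That is ample for a sharply melting liposome, but your discs are very different. Subtracting the scaffold belt leaves a bilayer about 4 nm in radius, and the barrel occupies more than 1 nm of that. The remaining ring is only three or four lipids wide, so most lipids touch protein or a neighbour that does.

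Such confinement broadens the transition considerably. The scaffold can raise the midpoint, which would help, but the barrel can frustrate chain packing, and I cannot predict the net effect. A transition spread over twenty degrees would span about a kilobar, leaving the discs partly fluid at 900 bar with only 100 bar in reserve. You could get excellent spectra from all twenty-four samples and unknowingly benchmark a gel simulation against mixed-state populations, with no second pass.

That risk is too large for me to proceed unchanged. I would first step one sample from 1 to 1000 bar, following the lipid acyl-chain signals with quick proton spectra. If their loss of intensity reaches a plateau by 900 bar, run the series as planned. Otherwise, use that sample to find a lower temperature at which it does, and record the gel series there, keeping the fluid series at 35 °C and simulating each at its actual conditions.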